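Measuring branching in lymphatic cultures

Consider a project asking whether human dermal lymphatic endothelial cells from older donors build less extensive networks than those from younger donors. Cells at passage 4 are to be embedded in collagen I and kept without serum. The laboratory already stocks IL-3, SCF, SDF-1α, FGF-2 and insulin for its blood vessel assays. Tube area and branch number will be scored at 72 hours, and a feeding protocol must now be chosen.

The stocked factors are insufficient by themselves. Lymphatic cells given only these form mostly cords, and their occasional tubes appear to fragment, so both age groups could score poorly. Supplementing the first feed with forskolin, IBMX, SB239063 and tubacin produces branched networks with open lumens within two to three days.

Begin with Medium 199 and insulin-containing Reduced Serum Supplement II. Add FGF-2 at 50 ng/mL and the other three factors at 40 ng/mL each. Then add IBMX at 100 µM and forskolin, SB239063 and tubacin at 10 µM each.

Embed the cells at 2 million/mL in 2.5 mg/mL collagen I, and apply this medium directly after 30 minutes of polymerization. Replace it, complete with drugs, at 48 hours, and fix at 72 hours. Score toluidine blue-stained gels at positions selected in advance, and reserve others for CD31 staining, in which confocal cross-sections confirm that the branches are hollow.

Both age groups should receive the five factors and all four drugs from the outset.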